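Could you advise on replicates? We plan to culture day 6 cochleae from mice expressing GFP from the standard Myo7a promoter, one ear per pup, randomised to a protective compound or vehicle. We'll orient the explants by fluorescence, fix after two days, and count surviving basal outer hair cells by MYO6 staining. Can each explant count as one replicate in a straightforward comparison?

The usual worry is that two ears from one animal aren't independent, but you take only one.

Your plan also resembles those that rely on a label to reach every cell, where any subgroup it skips drops out of the result. This promoter does skip one. It follows the canonical Myo7a isoform, so it is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. An experiment needing expression there would require another promoter.

For that gap to mislead you, however, the count would have to depend on GFP. Yours comes from MYO6, which stains green and dark hair cells alike. Keep the line, take one survival value per explant, and compare the groups as planned.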